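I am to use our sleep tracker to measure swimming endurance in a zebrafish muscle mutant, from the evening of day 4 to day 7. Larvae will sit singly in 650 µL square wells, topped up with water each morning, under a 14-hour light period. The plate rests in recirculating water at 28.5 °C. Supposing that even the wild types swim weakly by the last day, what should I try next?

People will suggest that the plate is cooling, but the recirculating water holds its temperature.

I am more interested in why the wells need topping up. A small volume that dries and is periodically restored has the right composition only just after each addition. Water leaves while solutes stay, so anything living there goes through a slow concentration and a sudden dilution, over and over.

For my larvae, losing a fifth of the well would mean 25% more salt, reversed in seconds, along with the disturbance of pipetting. Behavior is reportedly weaker in refilled plates, probably because of these swings, though that explanation is untested. Sluggish wild types could narrow the gap between genotypes, and I might dismiss a real muscle defect.

So I would seal the next plate. It looks like a way to suffocate the fish, but larvae of this age in these wells show no evident harm. On the evening of day 4 I will fill to the rim with embryo medium, dry the rims, and press optical qPCR film down around every well. Trapped bubbles can confuse tracking, so I will load spare larvae and exclude those wells. I will set movement thresholds through the film, leave it closed until day 7, and drop any further wells with bubbles or leaks before comparing genotypes.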